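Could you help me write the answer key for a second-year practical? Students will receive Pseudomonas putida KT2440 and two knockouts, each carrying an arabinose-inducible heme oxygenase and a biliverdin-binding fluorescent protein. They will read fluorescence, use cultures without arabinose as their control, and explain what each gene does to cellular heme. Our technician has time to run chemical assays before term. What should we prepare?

Prepare empty-vector versions of all three strains before writing any answers. Cultures without arabinose still make some oxygenase through promoter leak, so they cannot show what a knockout does alone. In the related P. aeruginosa, this kind of reporter turns one mutant's heme excess into a deficit that survives both chemical checking and omission of inducer. I wouldn't bet an answer key on P. putida being exempt.

1. Have the technician grow each strain with empty vector, uninduced reporter and induced reporter, using about four independent cultures apiece. Keep medium, heme supply and harvest time identical.
2. Heat samples in oxalic acid, read porphyrin fluorescence, subtract unheated blanks and divide by biomass.
3. Calculate each knockout's ratio to KT2440 in all three conditions.
4. Give students these ratios alongside their own readings, and ask which comparison isolates the gene.

Where a knockout's ratios agree, let the class interpret its fluorescence directly. Where they differ, make that the discussion question. In both cases, write the key from the empty-vector ratio.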